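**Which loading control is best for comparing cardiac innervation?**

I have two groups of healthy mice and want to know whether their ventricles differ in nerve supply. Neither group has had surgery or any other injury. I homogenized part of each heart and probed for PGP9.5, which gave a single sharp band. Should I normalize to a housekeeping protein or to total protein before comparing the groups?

**Best answer**

Neither will make that band measure innervation. Even in uninjured mice, most myocardial PGP9.5 (UCHL1) belongs to cardiomyocytes, which also cause its rise following infarction. Losing half the nerves would dim your band by only about a seventh at most.

Cut sections from the remaining tissue and label PGP9.5 alongside a muscle marker and a second nerve marker. Excluding all signal inside myocytes, compare fiber area per myocardial area across matched regions, with one value per animal.

The exact muscle share is poorly established, though cell-specific knockout tissue would let you test it.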